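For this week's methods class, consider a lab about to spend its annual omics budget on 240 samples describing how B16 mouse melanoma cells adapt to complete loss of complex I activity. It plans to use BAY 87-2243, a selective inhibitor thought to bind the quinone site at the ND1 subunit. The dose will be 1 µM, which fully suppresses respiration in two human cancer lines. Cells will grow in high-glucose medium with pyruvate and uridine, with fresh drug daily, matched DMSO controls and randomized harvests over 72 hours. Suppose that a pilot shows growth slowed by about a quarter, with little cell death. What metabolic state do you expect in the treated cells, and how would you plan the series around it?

The expected state after complete complex I loss is fairly clear. Glycolysis and lactate output rise, mitochondrial NADH oxidation falls, and glutamine is used more reductively. Added pyruvate regenerates cytosolic NAD+ and supports aspartate synthesis, so modest slowing with little death would fit well.

However, the same pilot result would follow if the drug inhibited complex I only partly, or barely inhibited it and slowed growth by another route. This medium is designed to make respiration largely dispensable, so growth says very little about how much remains.

Drug decay is an unconvincing source of trouble, given daily replacement. Solvent and harvest order are covered by matched controls and randomization. The dose is the unsupported step, because its only validation comes from two human lines, and B16 is mouse. ND1 is encoded by mitochondrial DNA, which diverges quickly between species, and a small change near a binding pocket can shift potency considerably. Drug efflux can also differ between lines. Neither point establishes that B16 is resistant, and 1 µM may well suffice, but nothing measured so far demonstrates it.

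The omics would not reliably settle the matter afterwards. Partial inhibition can also raise lactate and trigger stress responses, and comparison with DMSO provides no reference for complete loss. Continued oxidative metabolism might even be interpreted as adaptation when the enzyme had never been fully blocked.

Oxygen consumption separates these possibilities in a few days. B16 cells in the intended medium can be titrated with BAY 87-2243 and then challenged with a saturating dose of rotenone. Any further fall reveals surviving complex I activity. Making that comparison soon after dosing and at 72 hours, a full day after the last medium change, covers the span of the series.

The glycolytic, pyruvate-dependent state therefore remains a conditional prediction, and the 240 samples should wait for this measurement. If rotenone removes no further respiration at 1 µM, the series proceeds as designed. Otherwise, it should be built on a dose or inhibitor that meets that standard in B16.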